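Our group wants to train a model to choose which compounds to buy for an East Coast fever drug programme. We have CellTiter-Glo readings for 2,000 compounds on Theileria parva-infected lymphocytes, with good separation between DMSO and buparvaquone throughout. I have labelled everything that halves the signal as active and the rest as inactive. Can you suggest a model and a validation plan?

Fix the labels first, because these would teach any model to predict lymphocyte inhibition. Ordinary poisons count as successes, while compounds that rival buparvaquone at lowering parasite load, yet leave growth intact for days, count as failures. Cross-validation would inherit both errors.

Image the library, or a chemically diverse subset chosen without regard to luminescence, using DAPI and a parasite nuclear stain. Label compounds active when parasite nuclei per cell fall three standard deviations below DMSO. Keep host count as a separate output and leave unimaged compounds unlabelled. Then try a random forest, holding out whole chemical series for validation.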